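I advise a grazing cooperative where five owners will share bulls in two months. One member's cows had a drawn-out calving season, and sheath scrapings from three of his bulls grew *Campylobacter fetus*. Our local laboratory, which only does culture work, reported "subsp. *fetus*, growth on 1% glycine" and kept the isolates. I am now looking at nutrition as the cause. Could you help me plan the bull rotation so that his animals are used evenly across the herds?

Leave his bulls out of the rotation until those isolates have been reidentified. The report rests on a concentration that the venereal subspecies can also tolerate. Subsp. *venerealis*, particularly biovar intermedius, may grow at up to 1.1% glycine, and it could explain the extended calving. Sharing carriers could spread it to all five herds.

Since breeding clearance is at stake, ship subcultures for genetic typing now. Meanwhile, ask your laboratory to do the following.

First, it should prepare blood agar at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, meaning grams per 100 mL of finished medium with the blood added. The plates above 1.1% matter most, because a *fetus* identification requires growth there.

Second, it should inoculate each level twice from a McFarland 1 suspension and allow about three days at 36–37°C under microaerobic conditions.

Third, it should include known, genotyped *fetus*, classical *venerealis* and intermedius cultures. The batch is usable when all three grow without glycine and just the *fetus* culture grows over 1.1%. This check matters because experience with the threshold is limited and the suggested steps have not been validated.

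Fourth, it should note each isolate's upper limit of clear growth, then test H2S formation in cysteine medium and selenite reduction. Incubating at 42.5°C will not reliably decide anything.

Growth over 1.1% with two positive reactions supports *fetus*. Without that growth, two positives indicate intermedius and two negatives indicate classical *venerealis*. Doubtful or conflicting readings need another run. The amended report should name the concentrations and mark the identification as presumptive.

If either form of *venerealis* turns up, follow your local notification rules and investigate his cows as well before mixing any stock. If genetic typing confirms *fetus* in all three bulls, continue the wider fertility investigation, including nutrition, and then draw up the rotation.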